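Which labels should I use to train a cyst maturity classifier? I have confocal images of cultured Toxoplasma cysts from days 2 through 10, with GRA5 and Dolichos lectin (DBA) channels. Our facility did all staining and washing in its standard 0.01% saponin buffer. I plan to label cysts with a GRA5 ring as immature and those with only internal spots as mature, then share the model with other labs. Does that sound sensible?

Hold off, because those labels may teach the model to recognize detergent damage. Older cysts lose peripheral GRA5 more readily when saponin stays in the buffers. The feature could track age in your images and then fail in a lab that stains differently.

Ask the facility for matched coverslips at each age. The essential set receives 0.01% saponin for only 10 minutes after fixation, followed by entirely detergent-free blocking, staining and washing. Two companion sets stay in 0.01% saponin or 0.2% Triton X-100. You need these because DBA won't show the walls of 1- to 3-day cysts after the short treatment. Detect cysts from transmitted light, confirmed by a bradyzoite marker, or your pipeline will silently drop those youngsters.

Next, compute the share of imaged cysts with rings for each age and preparation. If old cysts have rings after the short treatment, abandon ring loss as your definition of maturity. Label by known culture age and record the preparation with every image. How widely this behavior holds across strains is unknown, so have recipient labs check their youngest and oldest cultures.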